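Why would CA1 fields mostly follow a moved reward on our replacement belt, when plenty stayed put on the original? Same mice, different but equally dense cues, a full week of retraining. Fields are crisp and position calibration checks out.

My best bet is that the mice learned the new belt with reward as their main landmark. Three things could cause that, likeliest first.

1. The replacement came second. CA1 can become mostly reward-referenced in a second environment with the same task and stay so after retraining, perhaps because mice learn to trust the task over the cues. Earlier reward moves may contribute. This varies between labs, so check by counterbalancing belt order in new animals, with matched training.

2. The cues are equally dense but less informative. Similar or repeating textures may not identify a location, while the original may have had a distinctive seam or smell. Add three or four unmistakably different landmarks at uneven spacing, within reach of paws and whiskers.

3. The belts have different reward histories. If the original was learned with random rewards and the replacement with a fixed one, retraining may have reinforced reward anchoring. Try five to seven days of random rewards before fixing the site again.

The quickest test is to run a reward move on each belt on the same day. If fields now follow reward on both, suspect experience. If the original still holds its fields, run the replacement with random rewards. Fields that dissolve suggest weak cues, while fields that settle at belt positions suggest reward history, though neither rules out order.

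In your existing data, check whether fields shifted only after the first relocated reward, as expected if it resets their distance estimate. If neither belt fix works, reuse the original, provided it still holds its fields, or copy its materials and layout. If you need fields that stay put, keep future mice on their first belt.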